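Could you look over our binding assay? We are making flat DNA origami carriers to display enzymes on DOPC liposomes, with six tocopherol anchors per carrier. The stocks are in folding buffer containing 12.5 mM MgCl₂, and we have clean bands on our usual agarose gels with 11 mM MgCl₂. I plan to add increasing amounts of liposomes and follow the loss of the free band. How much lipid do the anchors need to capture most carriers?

First take magnesium out of the carriers, liposomes, gel and running buffer. It can bridge DNA to zwitterionic headgroups, which would make tocopherol look better than it is. Adding NaCl alone is unreliable, because sodium disperses in the wells while magnesium arrives from the running buffer.

1. Transfer the carriers into 50 mM HEPES, 500 mM NaCl, pH 7.6, using five 400 µL washes in a prerinsed 100 kDa filter (1,500 × g, about two minutes each). Confirm folding by microscopy.
2. Make liposomes in that buffer. Incubate 2–5 nM carriers with 0–500 µM lipid, initially for an hour.
3. Run 1.5% agarose in magnesium-free 0.5× TAE at about 65 V for 90 minutes in ice water.
4. Calculate the captured fraction as 1 − I/I₀, comparing free-band intensity with lipid (I) and without it (I₀).

Results vary between laboratories, so verify that tocopherol-free carriers stay unshifted at 500 µM lipid while anchored ones shift progressively. If your enzymes need magnesium, measure binding separately under their working conditions.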